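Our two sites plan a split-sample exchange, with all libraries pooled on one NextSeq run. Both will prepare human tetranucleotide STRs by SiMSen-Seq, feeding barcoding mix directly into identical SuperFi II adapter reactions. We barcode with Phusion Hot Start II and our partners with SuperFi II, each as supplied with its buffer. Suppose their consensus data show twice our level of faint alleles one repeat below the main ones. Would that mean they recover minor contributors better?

No, you should expect that pattern even from one person's DNA. Barcoding with the SuperFi II system produces about twice the n−1 stutter of the Phusion system, despite both enzymes proofreading and having a binding domain. Consensus lowers both levels but keeps the ratio on average, and sharing a sequencing run cannot undo slippage during library preparation. Have both sites measure stutter and STR yield on 1 ng of the same known single-source DNA. Then compare minor-contributor recovery on known mixtures, with both sites using the complete Phusion barcoding package.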